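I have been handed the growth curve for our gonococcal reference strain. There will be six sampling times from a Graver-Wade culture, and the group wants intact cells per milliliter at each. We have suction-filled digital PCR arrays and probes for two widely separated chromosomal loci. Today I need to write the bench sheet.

My habit would be to combine everything in a tube, but gonococci can break open in master mix. Their loci could then separate before partitioning, and I would lose cells from the count however briskly I pipetted. The sheet will therefore specify three additions: diluted culture to partly fill the wells, concentrated PCR mix to reach 1x, and oil straight afterward. Reagent damage then happens where both loci are already trapped together. The gain over rapid premixing is uncertain, so I will run one time point both ways.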